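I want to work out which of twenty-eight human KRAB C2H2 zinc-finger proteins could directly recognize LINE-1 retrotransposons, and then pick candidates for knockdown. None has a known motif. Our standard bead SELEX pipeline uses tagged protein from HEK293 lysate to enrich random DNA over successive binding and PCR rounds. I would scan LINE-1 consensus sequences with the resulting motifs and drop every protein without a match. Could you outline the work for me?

Your shortlist depends first on which proteins give a motif at all. In bead SELEX, human C2H2 arrays from HEK293 lysate do so less than a fifth of the time, compared with roughly half from wheat germ extract. Your filter would discard real binders before the scan began. Expression is the likely reason, though constructs, beads or washes could contribute, so test it before altering your pipeline.

Make about a dozen C2H2 proteins with known motifs as the same N-terminal eGFP fusions in both sources. Run duplicates on a single plate with shared beads and washes, including eGFP alone.

For the wheat germ arm, budget 5 µL of TNT SP6 high-yield reaction per selection per cycle. Each selection takes 1 µL of Protein G Mag Sepharose Xtra slurry carrying anti-GFP antibody ab290. Block beads and wells for 15 minutes with bovine serum albumin, wash, capture protein for an hour at room temperature, and wash again.

Give the library an hour at room temperature in 20 mM HEPES (pH 7), 140 mM KCl, 5 mM NaCl, 1 mM K2HPO4, 2 mM MgSO4, 100 µM EGTA, 1 µM ZnSO4 and 0.1% Tween 20. After extensive washing, elute with heat and amplify, adding a last cycle with twice the primers and nucleotides. Between rounds, curb single-stranded artifacts with 1:10 volume of 100 mM acetic acid followed by 0.75 U of mung bean nuclease, for an hour at 30 °C.

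Move to wheat germ if it returns clearly more of the expected motifs, and otherwise stay with lysate. If neither works, troubleshoot capture, washes and library.

Then run your candidates, retrying any wheat germ failures in lysate. Scan LINE-1 with reproducible motifs, preferably confirmed by another assay. Prioritize the matches for knockdown, and keep proteins without motifs on the candidate list as unresolved.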